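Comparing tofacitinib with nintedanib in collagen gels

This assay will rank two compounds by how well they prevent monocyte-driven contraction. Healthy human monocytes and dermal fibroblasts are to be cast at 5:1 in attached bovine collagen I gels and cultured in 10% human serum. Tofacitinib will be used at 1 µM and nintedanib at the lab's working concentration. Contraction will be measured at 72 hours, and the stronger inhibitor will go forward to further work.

1. Give each compound two arms, one dosed at setup and one only at 24 hours. Tofacitinib strongly inhibits these gels when added at 24 hours but not at setup, for reasons still unknown.
2. Keep both nintedanib arms, because later isn't always better. The TGF-β receptor inhibitor SB-505124 works at setup and fails at 24 hours.
3. Match each addition with vehicle, and check viability, since dying cells also stop pulling.
4. Rank each compound on its better schedule, and use the 24-hour addition for tofacitinib.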